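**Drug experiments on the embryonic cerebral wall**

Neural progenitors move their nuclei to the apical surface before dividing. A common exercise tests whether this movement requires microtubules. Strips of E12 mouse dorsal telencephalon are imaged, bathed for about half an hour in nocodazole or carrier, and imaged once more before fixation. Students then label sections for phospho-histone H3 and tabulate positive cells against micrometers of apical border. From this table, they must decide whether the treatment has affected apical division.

Such figures are produced by dividing a count by the length of a deformable tissue. Microtubule loss flattens the wall and enlarges its endfeet, typically extending the border by a factor of 1.2–1.3. Direct comparison therefore suggests a loss of approximately 20% even when mitotic number is constant.

To remove this dilution, measure each strip along its apical curve between landmarks visible in both images, and apply two equations:

*s = treated fold change in length / carrier fold change in length*

*Corrected treated density = s × 100 × cells / border length in μm*

Tabulate s beside the raw and corrected densities, and propagate its error. The evidence for expansion is not uniform across laboratories, so confirm it in each preparation through wall thickness or en face ZO-1 staining. Where endfoot areas indicate equal expansion along both surface axes, substitute s² for sections of constant thickness. Doing so may reverse the conclusion.

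A deficit that persists may reflect impaired nuclear migration. Quantifying that impairment requires live tracking, because nocodazole can also slow departure from mitosis.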